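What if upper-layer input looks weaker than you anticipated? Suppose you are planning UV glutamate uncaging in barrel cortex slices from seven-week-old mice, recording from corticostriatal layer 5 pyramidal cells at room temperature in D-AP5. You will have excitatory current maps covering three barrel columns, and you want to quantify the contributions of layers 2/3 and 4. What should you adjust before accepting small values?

Most people would turn up the laser. That also drives parvalbumin (PV) interneurons, whose fast inhibition already costs a standard map about a third of the upper-layer input measurable when they are silenced.

Instead, compare maps with and without PV silencing. Inject Cre-dependent eNpHR3.0 virus into PV-Cre mice, wait 2–4 weeks, and check expression under the whole grid. Start full-field 593 nm light 7 ms before each flash and end it 60 ms after, using enough to prevent evoked spikes in labeled cells. Keep laser power and analysis identical between conditions. Skip bath GABA-A blockers, which can make slices epileptiform.

Why does the signal shrink? The reduction itself is established, but its cause is less certain. PV cells most likely keep neighboring excitatory cells from firing, and they may also mask currents in an imperfectly clamped neuron. This uncertainty does not alter the fix, because silencing helps with both.

Whether the added signal represents hidden connections is unsettled, as extra spikes could also supply it. Record both conditions in every cell and give both results for each layer.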